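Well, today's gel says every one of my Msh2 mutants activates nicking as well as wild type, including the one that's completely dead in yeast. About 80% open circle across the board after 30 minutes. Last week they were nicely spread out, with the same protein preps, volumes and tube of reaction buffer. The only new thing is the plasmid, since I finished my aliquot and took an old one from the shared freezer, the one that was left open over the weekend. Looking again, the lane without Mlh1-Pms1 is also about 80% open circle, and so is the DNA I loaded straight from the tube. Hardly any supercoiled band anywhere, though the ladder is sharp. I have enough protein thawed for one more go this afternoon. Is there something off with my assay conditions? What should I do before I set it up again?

The problem is the plasmid, and nothing here points to your assay conditions or proteins. It is 80% open circle straight from the tube, so it was nicked before you added anything, and every lane shows that background. Today's gel tells you nothing about the mutants, and last week's result still stands.

Don't spend the remaining protein until you have seen good DNA on a gel. Keep it on ice, without refreezing, and find another aliquot, preferably from last week's batch and a different freezer. Run 100 to 200 ng for about half an hour beside the bad one. You want mostly supercoiled DNA, ideally 90% or more. Other tubes from the open freezer may be fine, but check each, since this one could have been nicked through age or contamination.

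If there isn't another aliquot, borrow a fresh prep, or miniprep a culture if one is ready. That works for ordinary plasmid, but if your substrate carries a mismatch you need the same heteroduplex. If nothing passes today, postpone, because subtracting an 80% background leaves too little range to compare mutants.

With good DNA, repeat last week's setup unchanged, including the untreated DNA and no Mlh1-Pms1 lanes. If protein is tight, prioritize wild type and the dead mutant. And label the bad tube so nobody else loses a day to it.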